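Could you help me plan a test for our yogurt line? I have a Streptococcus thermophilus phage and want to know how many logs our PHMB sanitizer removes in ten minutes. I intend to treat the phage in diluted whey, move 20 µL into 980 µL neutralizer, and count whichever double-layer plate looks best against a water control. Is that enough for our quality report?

Build in some comparisons first. PHMB can make phage titers erratic, as it does with some lactococcal phages in suspension, so the best-looking plate could mislead. Whether your phage responds that way is an open question, which makes it worth checking.

Put equal amounts of phage into water and into sanitizer you have already neutralized. If the latter gives clearly fewer plaques, improve the neutralization and repeat.

Sample both treatment and water control at 2, 10, 20 and 30 minutes. Plate every tenfold dilution, going beyond the first you expect to be empty. Convert each count separately, entering the dilution of the neutralized sample as a fraction:

PFU/mL = plaques × 50 ÷ (mL plated × dilution).

Look for titers that climb again with time, or differ between dilutions, by more than the control varies. If you find them, give only minimum survival, meaning the highest well-supported titer from ten minutes onward. If the titers are consistent, enter log₁₀(control titer ÷ treated titer) in your report as the ten-minute reduction in plaque-forming units.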